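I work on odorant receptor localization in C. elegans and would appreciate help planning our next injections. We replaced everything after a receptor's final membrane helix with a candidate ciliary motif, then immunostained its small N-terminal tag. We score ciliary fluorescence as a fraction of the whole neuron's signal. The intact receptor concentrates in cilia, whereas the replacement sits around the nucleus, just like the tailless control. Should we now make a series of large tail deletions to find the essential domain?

Hold off on the large deletions and inspect the first few residues you removed. A lysine or arginine there may help seat the final helix. Losing it can trap a receptor in the endoplasmic reticulum (ER), making a functional motif appear useless. Any large fragment that rescues might simply be returning that residue.

If you did remove one, proceed this way.

1. Keep your tailless and motif-only lines. Add lines carrying the native basic residue alone and that residue plus the motif, because export may need both.
2. Make a matched motif construct with a neutral residue to distinguish charge from added length.
3. Subtract background, divide ciliary signal by whole-neuron signal, and average within each worm.
4. Score intact, untargeted and ER-resident proteins alongside them. Exceeding the ER reference supports escape, but specific targeting requires exceeding the untargeted one.
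5. Repeat in a receptor-null background with fresh references, since endogenous receptor may assist delivery.

Recovery confined to the residue-plus-motif line points to the junction. This effect rests on evidence from a single receptor, so treat it as a cheap check. If nothing recovers, move on to larger elements.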